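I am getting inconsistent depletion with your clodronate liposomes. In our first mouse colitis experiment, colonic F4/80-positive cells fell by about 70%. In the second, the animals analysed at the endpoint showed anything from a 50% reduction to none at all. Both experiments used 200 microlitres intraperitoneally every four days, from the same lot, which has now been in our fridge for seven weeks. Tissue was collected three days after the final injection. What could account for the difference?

Uneven delivery is likeliest. Liposomes settle quickly, and intraperitoneal injections sometimes enter gut or fat. Bring the vial to room temperature, invert gently before each draw and inject immediately.

Monocytes can also refill an inflamed colon within three days, especially if the second colitis was more severe. Eosinophils express F4/80 too, so add CD64, Ly6C, MHCII and Siglec-F, and compare absolute counts.

Seven weeks at 4 to 8°C should be fine within expiry, but replace the vial if it may have frozen.

To distinguish these, stain any saved spleen or liver. Good depletion there suggests colonic replenishment, so sample earlier or pilot dosing every three days. Poor depletion suggests delivery or product, so send us the lot number and compare against a fresh vial 48 hours after one dose.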